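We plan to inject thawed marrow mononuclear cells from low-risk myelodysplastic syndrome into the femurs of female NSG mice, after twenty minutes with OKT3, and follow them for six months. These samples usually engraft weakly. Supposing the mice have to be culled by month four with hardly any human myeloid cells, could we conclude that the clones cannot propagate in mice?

Your preparation leaves unwanted cells in the inoculum and counts on the host to remove them. That may work less well in a sheltered site than in blood, though this explanation is untested. Here, coated T cells could survive in the femur and cause graft-versus-host disease before a slow clone appears, so you might dismiss a viable sample.

In poorly engrafting acute myeloid leukemia, brief OKT3 treatment that works intravenously can fail after injection into bone or humanized ossicles. Labs' results are mixed, and for your disease it is only a suspicion. Stain blood monthly for human CD45 and CD3, counting 1% human T cells as expansion. If OKT3 remains your only control, pilot intravenous delivery, which in leukemia seeds ossicles about as well without irradiation. If you need the femur, physically deplete T cells first.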